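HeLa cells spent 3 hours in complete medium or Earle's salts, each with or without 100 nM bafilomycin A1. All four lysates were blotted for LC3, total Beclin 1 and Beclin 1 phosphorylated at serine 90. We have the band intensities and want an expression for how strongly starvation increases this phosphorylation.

The usual choice is to compare the two bafilomycin lanes, assuming that a lysosomal block leaves upstream signals alone. But this exposure induces S90 phosphorylation even in fed cells.

Define P as phospho-S90 divided by total Beclin 1. Let b be its resting value, s the increase from starvation, and d and e the increases from the drug in fed and starved cells, which need not be equal. The lanes then contain:

- P(fed) = b
- P(starved) = b + s
- P(fed, drug) = b + d
- P(starved, drug) = b + s + e

We want (b + s)/b, but the treated pair gives (b + s + e)/(b + d). Because b is small, even a modest d inflates the denominator and can hide much of the response. Hence:

**Starvation effect = P(starved)/P(fed), both without drug.**

Measure the drug effect separately as P(fed, drug)/P(fed), since its size is not established. N-acetylcysteine prevents it, implicating reactive oxygen species, though the evidence is thin. To check, pretreat additional fed cells with 5 mM for 1 hour, incubate with and without bafilomycin, and see whether d disappears.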